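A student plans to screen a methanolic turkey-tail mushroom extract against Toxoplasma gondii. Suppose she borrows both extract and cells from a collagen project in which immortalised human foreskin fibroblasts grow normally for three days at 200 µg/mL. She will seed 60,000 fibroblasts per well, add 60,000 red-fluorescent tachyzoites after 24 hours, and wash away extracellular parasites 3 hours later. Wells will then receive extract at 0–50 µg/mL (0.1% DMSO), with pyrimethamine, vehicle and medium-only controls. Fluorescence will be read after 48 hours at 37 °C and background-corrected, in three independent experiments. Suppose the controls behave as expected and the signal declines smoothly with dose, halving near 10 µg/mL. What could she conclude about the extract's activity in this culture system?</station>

The red signal comes from parasites that invaded, stayed through the wash and then multiplied. Because extract is added afterwards, wells start with comparable infections, and a decline reflects events after the initial invasion. Parasites that later exit their cells still contribute fluorescence, since no further wash is described.

The main alternative is that the extract damages the fibroblasts the parasites depend on. However, the same cells grow normally with the same extract for longer, at four times her highest dose and twenty times the halving dose. Infection would have to sensitise them enormously for host toxicity to explain the curve, so that is unlikely.

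The extract could also hide emitted light, which background subtraction wouldn't correct. Halving the signal that way would require an absorbance of roughly 0.3 or more at the relevant wavelengths, which is implausible for 10 µg/mL of mushroom extract over a few millimetres. Extract autofluorescence, or fluorescent protein lingering in dead parasites, would tend to understate inhibition.

She can conclude that the extract inhibits tachyzoite growth in these fibroblasts in a dose-dependent way, with a 48-hour IC50 near 10 µg/mL. The earlier growth data imply a selectivity margin of at least about twentyfold. The assay doesn't distinguish killing from slowed replication, or a parasite target from a host process the parasite needs, but it does support selective anti-Toxoplasma activity in this culture system.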